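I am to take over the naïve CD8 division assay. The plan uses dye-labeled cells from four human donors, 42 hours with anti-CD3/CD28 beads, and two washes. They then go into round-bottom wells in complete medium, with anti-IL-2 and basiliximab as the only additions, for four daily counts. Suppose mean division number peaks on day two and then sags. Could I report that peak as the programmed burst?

I need to think about who is left to be counted. We isolate a behavior by withholding something the cells also live on, and then wait. Any average taken that way describes a shrinking remnant, and is weakest at the end.

With IL-2 shut off, my weakest points will be days three and four, exactly the ones that must establish a plateau. Cells cannot undivide, so a sag would suggest uneven loss or noise. If division really continues past day two, I would report too small a burst. The peak alone won't do.

The way out is something I couldn't have deduced: IL-2 supplied alongside both blockers keeps these cells alive without extending division, even at about triple the neutralizing capacity. I'll replate with 31.6 U/mL IL-2, 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab, keeping the original condition as a control. I'll track survival by summing each generation's live count divided by 2^i, where i is its division number. That total should hold up better with IL-2, and the means should agree while both conditions are well populated. If so, I'll take the maximum from the supplemented wells.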